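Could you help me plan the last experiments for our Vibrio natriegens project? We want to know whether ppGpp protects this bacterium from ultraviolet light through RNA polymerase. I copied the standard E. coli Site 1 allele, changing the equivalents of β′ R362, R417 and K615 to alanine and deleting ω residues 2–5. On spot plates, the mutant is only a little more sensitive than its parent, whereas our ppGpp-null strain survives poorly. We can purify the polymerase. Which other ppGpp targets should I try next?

Hold off on other targets, because your mutant may still bind ppGpp. The allele you copied was designed from low-resolution structures. It mainly removes phosphate contacts and leaves most of the guanine pocket intact. In E. coli, it makes Site 1 look minor, although disrupting the pocket causes nearly ppGpp-null sensitivity. Residual binding is a plausible but unconfirmed explanation, and the design needs testing in your species.

1. Align your β′ subunit with the E. coli protein and map contacts using the ppGpp-bound elongation complex. Sort them into base, sugar and phosphate contacts, and mark those your allele spares.

2. If the residues are conserved, make the equivalents of K615A, I619A, D622A and Q623A, keeping ω intact. This is the decisive change. It removes a backbone contact, packing against guanine, and recognition of guanine's pairing edge.

3. Titrate purified wild-type and mutant elongation complexes, including your original mutant, against 0.1 µM radiolabeled ppGpp. Spot onto nitrocellulose and fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration and Bmax is the plateau. Look for measurable wild-type binding and pocket-mutant binding too weak to fit. Affinities may be approximate, since E. coli complexes can precipitate above 12.5 µM.

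4. Compare survival of the parent, both mutants and the ppGpp-null strain across doses. Measure lesion removal within 40 minutes, before slow repair catches up.

5. Put the pocket allele into the null background and use doses that leave survivors. Sensitivity should not increase. An increase would suggest a polymerase defect independent of ppGpp.

6. Confirm that ppGpp no longer enhances pausing in single-round transcription, while growth without amino acids and starvation-induced rRNA repression persist.

If binding is gone and the phenotype remains mild, you have good reason to look elsewhere.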